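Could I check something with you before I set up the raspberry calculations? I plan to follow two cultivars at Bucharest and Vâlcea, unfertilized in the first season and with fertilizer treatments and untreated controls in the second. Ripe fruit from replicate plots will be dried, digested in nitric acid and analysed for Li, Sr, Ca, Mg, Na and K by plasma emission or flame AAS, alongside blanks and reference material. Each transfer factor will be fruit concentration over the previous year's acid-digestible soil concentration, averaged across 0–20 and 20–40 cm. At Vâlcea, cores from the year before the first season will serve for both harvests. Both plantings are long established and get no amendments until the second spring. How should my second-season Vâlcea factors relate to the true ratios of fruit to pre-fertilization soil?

The fruit concentration is the same in your factor and in the true ratio, so any difference comes down to how much the soil changed between the coring and the end of the first season. If its concentration fell by 2%, your factor would be about 2% too low.

Drift over that extra year is worth sizing up. The top 40 cm holds roughly 5,000 tonnes of soil per hectare, so an element present at a few grams per kilogram, as acid-digestible K, Ca and Mg commonly are, amounts to ten tonnes or more. Harvest, pruning and leaching typically remove tens of kilograms a year, perhaps a few hundred for Ca, which is around one percent of the stock or less. Li and Sr are also held mostly in minerals and turn over slowly. Na is more mobile, but a large change would need something like saline irrigation or flooding. To shift a factor by 10%, you would have to gain or lose about a tenth of the whole digestible pool, which is implausible in an established, unamended planting. Exchangeable pools can move faster, but they are generally a modest part of what you are measuring.

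The fertilizer might seem to make the old cores obsolete, but it arrives after the baseline you want. Any effect it has on uptake will appear in the fruit concentration, equally in both ratios.

Your second-season Vâlcea factors should therefore closely match the true ratios, with drift contributing roughly a few percent at most, probably less than core-to-core and analytical variation. Go ahead with the calculation and state the soil sampling year. Because both harvests share a denominator, year-to-year changes in a plot's factor will simply mirror changes in its fruit, and the untreated controls will let you separate fertilizer from season.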